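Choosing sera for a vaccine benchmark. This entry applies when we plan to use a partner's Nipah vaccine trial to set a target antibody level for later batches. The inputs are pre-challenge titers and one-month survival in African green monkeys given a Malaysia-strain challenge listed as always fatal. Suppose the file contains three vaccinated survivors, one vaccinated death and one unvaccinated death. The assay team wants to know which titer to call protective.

1. Establish that the vaccine protected before deriving any target. Some untreated monkeys of this species are alive a month after confirmed infection, so a survivor's titer may have had nothing to do with its survival.

2. Count the comparable untreated animals behind the lethality listing. There may be only one, and a single death leaves room for survival of up to 95%.

3. Request the partner's own control history. A token control is defensible only when many recent untreated animals have consistently died in that setup.

4. Lacking that history, compare the concurrent groups with Fisher's exact test. Three of four against none of one gives p = 0.4, which an inert vaccine could readily produce.

5. Specify a follow-up with enough unvaccinated animals to allow for survivors. Calculate power across plausible baselines, because even six per group usually fails to demonstrate complete protection when about half the controls live.

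6. For a file like this one, record the titers as immune responses, and defer the benchmark until vaccinated animals have clearly outsurvived an adequate control group.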